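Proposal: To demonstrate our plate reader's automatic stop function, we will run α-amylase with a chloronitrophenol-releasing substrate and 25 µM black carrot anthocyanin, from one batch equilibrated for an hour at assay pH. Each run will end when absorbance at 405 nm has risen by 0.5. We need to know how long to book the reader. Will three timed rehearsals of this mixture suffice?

Review: Drifting pigment colour would be the common objection, but the hour's equilibration addresses it. More subtly, a sample can alter a product's signal, so that colour misreports turnover. Black carrot can inflate this reading and hide inhibition despite enzyme-free blanks. The cause is unsettled and reports conflict, so a potency claim would need a non-optical check.

That error matters only when absorbance is translated into enzyme activity. You want the time taken to reach an absorbance, and any inflation will be included in both rehearsal and demonstration. Run the three rehearsals at the demonstration temperature, and book the longest time plus your normal allowance for setting up.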